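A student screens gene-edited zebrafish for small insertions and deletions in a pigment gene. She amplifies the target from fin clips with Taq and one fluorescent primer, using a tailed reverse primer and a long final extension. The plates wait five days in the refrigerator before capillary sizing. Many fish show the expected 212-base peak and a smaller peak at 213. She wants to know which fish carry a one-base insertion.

**Question 1. Can she score the 213-base peak as an edit?**

She cannot do so yet. Taq normally adds one untemplated A, giving the expected peak, N. Unless stopped, it can add a second base during storage, turning N into N+1, which has the same length as a real insertion. In a susceptible assay, several refrigerated days can produce a peak about a quarter as tall as N. A few days on the bench can replace N altogether, making an unedited fish look homozygous for an insertion.

**Question 2. How should she repeat the screen?**

She should reamplify, include an unedited fish, and size an aliquot immediately. Most importantly, she should stabilize the rest as soon as cycling ends by freezing at −20°C, adding three volumes of formamide, or adding EDTA to about 3 mM. EDTA must tie up the magnesium, so 1 mM is too little. She can expect about a week of protection and should verify anything longer.

She should also use only enough Taq and final extension to remove the untailed N−1 peak, since both encourage N+1. Her reverse primer deserves attention too. Removing its tail may help, and its 5′ base favors excess addition in the order G ≥ A > C > T, although that alone cannot predict trouble.

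**Question 3. How can she tell whether storage was responsible?**

She should hold untreated and stabilized aliquots for five days, then calculate H(N+1)/[H(N) + H(N+1)], where H is peak height. A rise confined to untreated aliquots supports continued enzyme activity. Persistence after heating in fresh formamide argues against secondary structure. She must also compare sizes with the immediate run, because fully converted product gives one clean peak. This check matters because the effect depends on primers and master mix, and the mechanism is inferred from sizing and inhibition. Edits should be called from the fresh traces.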